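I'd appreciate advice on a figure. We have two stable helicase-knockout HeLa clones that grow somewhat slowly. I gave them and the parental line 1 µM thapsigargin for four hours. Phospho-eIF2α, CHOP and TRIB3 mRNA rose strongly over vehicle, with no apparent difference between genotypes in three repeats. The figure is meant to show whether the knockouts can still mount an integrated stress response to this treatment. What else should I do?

Your existing assays answer this. They can miss weak, chronic activation in adapted cells, but you are asking about a strong, four-hour challenge, and every line responded clearly. Quantify phospho-eIF2α against total eIF2α on unsaturated blots, CHOP against a loading control, and TRIB3 against stable reference transcripts. Plot treated and vehicle values for each line, using the independent repeats as replicates, and give the induction with confidence intervals. You can then report that both knockouts retain the acute response to thapsigargin.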